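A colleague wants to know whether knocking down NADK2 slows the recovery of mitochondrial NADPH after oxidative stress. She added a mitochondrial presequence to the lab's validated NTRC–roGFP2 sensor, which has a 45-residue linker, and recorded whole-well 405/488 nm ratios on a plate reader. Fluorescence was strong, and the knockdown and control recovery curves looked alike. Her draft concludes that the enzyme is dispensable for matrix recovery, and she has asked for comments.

That conclusion requires the sensor to be in the matrix, which a plate reader cannot show. With a 45-residue linker, this fusion can remain cytosolic despite its presequence, so her curves may describe the wrong compartment. She should rebuild it with a 30-residue Gly/Ser/Ala linker, which allows targeting and preserves the NADPH response, before trying a stronger presequence. Because the supporting evidence is qualitative, she should image both versions against a mitochondrial marker. She can then repeat the knockdown with the one that localizes and judge the enzyme's role.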